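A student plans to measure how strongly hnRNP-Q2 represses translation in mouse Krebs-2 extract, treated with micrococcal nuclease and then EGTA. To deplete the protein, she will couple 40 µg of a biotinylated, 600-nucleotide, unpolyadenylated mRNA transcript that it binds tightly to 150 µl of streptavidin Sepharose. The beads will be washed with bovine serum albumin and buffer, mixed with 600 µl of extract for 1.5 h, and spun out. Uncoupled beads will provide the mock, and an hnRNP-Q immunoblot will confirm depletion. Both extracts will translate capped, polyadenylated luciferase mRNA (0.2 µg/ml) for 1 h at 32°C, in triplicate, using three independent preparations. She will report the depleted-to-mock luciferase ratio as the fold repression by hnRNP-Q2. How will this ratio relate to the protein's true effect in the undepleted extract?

The immunoblot follows hnRNP-Q out of the extract, but not whatever leaves with it. Your bait is about 200 pmol of long RNA, equivalent to 67 µg/ml, and nuclease treatment has freed the extract's mRNA-binding proteins to bind it. YB-1, an abundant general repressor, needs little sequence specificity. At roughly one protein per 30 nucleotides, the bait could hold a few nanomoles, enough to deplete several such proteins substantially. Albumin won't block this, and bare beads won't reproduce it.

Two losses could push the other way. Initiation factors may leave on the RNA, although omitting poly(A) should largely spare PABP. Bait may also leach into the extract, where just 1% would exceed your reporter's mass threefold. However, EGTA keeps the nuclease inactive, and such traces should compete only weakly.

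The ratio will therefore most likely overstate repression by hnRNP-Q2, because it includes relief from other repressors, with an uncertain offset from lost factors. Use immunodepletion against a control antibody, and blot for YB-1, PABP and eIF4G. Then restore purified, RNase-free hnRNP-Q2 to its endogenous concentration, and attribute to it only the repression that returns.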